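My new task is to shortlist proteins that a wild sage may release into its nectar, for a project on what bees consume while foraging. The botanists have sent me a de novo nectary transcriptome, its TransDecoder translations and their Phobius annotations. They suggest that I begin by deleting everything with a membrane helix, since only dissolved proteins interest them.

That deletion has to wait. If TransDecoder started a protein too early, Phobius may have mistaken its buried signal peptide for a membrane helix, and I would lose a nectar candidate.

Wherever I see an early helix without a signal peptide, I will restart the sequence at the nearest methionine preceding that helix and run Phobius again. I will try helices starting within 70 residues, though that cutoff is unproven. A new start stays only if a signal peptide emerges. I will flag these cases and compare plant homologs, since clipped anchors can fool me. Then I can filter.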